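A biochemist testing whether two bacterial shell proteins associate would naturally tag both at the end that usually tolerates it. For the pair CcmK3 and CcmK4, that understates their association. One tagged protein is probably clipped by proteases, and matching ends weaken the signal for unknown reasons.

Chemists meet something similar when two dye-labelled peptides assemble into fibres. Exchange the dyes and the apparent mixing can change, probably because each dye disturbs each peptide differently. In both fields, the label influences the interaction it is meant to report.

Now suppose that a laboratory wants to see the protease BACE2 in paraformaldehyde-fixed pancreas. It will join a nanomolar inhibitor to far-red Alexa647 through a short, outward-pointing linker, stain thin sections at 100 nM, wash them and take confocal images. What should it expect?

Here too, the labelled molecule must find a partner, and a dye as big as the inhibitor may alter the fit. Weakened binding would leave dark sections, suggesting little enzyme where there could be plenty.

Analogy cannot say which dye will hurt, but the related enzyme BACE1 offers a lead. One of its inhibitors is over 100 times more potent carrying Alexa488 or Alexa568 than Alexa647, and the far-red version stains live overexpressing cells but not fixed ones. For BACE2, failure is only a suspicion, so the laboratory should test binding before choosing on autofluorescence. It should begin with Alexa488, compare conjugate and parent potency, stain fixed and unfixed samples together, and require excess unlabelled inhibitor to erase the signal.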